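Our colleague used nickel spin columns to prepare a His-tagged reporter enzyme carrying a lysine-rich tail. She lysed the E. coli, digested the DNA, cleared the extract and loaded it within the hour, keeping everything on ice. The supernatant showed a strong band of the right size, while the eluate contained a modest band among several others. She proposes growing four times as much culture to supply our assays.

More culture would probably scale up the same loss. Soluble cationic fusions often bind nickel poorly, perhaps through tag masking, however promptly they are loaded. She should bring the uncleared lysate to 0.2% sarkosyl, mix it gently for 15–18 hours at room temperature, and only then clarify and load. The elution buffer also needs 0.2% sarkosyl, which dialysis removes afterward. This mild treatment can substantially raise recovery and purity without unfolding the enzyme. Since few proteins have been tested, she should compare treated and untreated flow-throughs by Western blot and confirm specific activity.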